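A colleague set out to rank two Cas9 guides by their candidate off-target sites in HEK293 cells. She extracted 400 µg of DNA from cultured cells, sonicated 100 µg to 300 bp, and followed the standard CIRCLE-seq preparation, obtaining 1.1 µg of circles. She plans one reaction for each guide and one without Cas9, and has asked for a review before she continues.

The plan is sound. Fragmentation deserves a second look when a sample is small, such as a biopsy, and sonication leaves too few circles. Enzymatic fragmentation can then raise recovery enough to spare another collection.

Here, three reactions need 750 ng and she already holds 1,100 ng. Her recovery of 1.1% is about what the standard protocol anticipates, and the unused 300 µg would cover several repeats. Switching would cost her a digestion time course and a fresh preparation, with no established benefit in detection sensitivity.

She should continue with the sonicated material. Each guide reaction should contain 250 ng of circles in 100 µL, with 90 nM Cas9 and 90 nM guide, and the control should receive the same mass of circles. After sequencing, she should look for each intended target at or near the top of its list and for a consensus matching the guide and PAM. Candidates that affect the choice of guide should then go to amplicon sequencing in edited and wild-type cells.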